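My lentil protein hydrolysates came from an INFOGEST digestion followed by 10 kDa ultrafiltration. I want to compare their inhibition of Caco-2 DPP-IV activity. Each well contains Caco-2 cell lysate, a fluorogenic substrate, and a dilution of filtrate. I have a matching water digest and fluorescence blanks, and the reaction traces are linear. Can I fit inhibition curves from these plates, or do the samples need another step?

You can fit them now. Further treatment becomes relevant in transport assays on intact monolayers, which 10 kDa filtrates can make leaky even when MTT is normal. Switching to 3 kDa generally helps, but reports are mixed, so test resistance if you move to inserts.

You are using lysate, which has no barrier to lose. A tighter filter could also discard peptides you want to test. Calculate inhibition as 100 × (1 − sample rate / water-digest rate), using blank-corrected rates at matching dilutions, and fit your curves normally.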